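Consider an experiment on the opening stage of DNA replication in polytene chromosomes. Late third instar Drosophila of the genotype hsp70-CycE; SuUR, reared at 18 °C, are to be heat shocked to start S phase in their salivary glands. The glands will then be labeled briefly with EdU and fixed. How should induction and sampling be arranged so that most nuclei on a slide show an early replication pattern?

A nucleus fixed at time t, having entered S phase at time e, has been replicating for t − e. All nuclei in a gland share t, so the spread in their progress is inherited from the spread in e. Waiting raises the labeled fraction but cannot remove that spread. The pulse itself must narrow it.

After the standard 37 °C shock, entry is scattered, and complete labeling takes roughly two to three hours. The first nuclei are well advanced before the last begin. After 35 °C, the first groups appear at 70 minutes and all nuclei label by 90, implying an entry window of about 90 − 70 = 20 minutes.

The procedure follows from that window. Select larvae close to pupation, when natural S phases are scarce. Heat them for 30 minutes at 35 °C and let them recover at room temperature. Dissect 70 minutes after the pulse for the first entrants, or at 90 for all nuclei. Incubate in 4 µM EdU for 7–10 minutes and fix at once.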